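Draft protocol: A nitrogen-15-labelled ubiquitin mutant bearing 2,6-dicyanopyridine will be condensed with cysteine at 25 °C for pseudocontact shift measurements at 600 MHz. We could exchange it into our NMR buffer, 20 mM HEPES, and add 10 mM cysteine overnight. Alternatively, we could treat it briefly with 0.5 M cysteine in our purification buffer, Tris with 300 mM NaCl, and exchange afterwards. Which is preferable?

Comments: The first route lets the measurement dictate the reaction medium. When reactants carry charges, a change in ionic strength can change their rate, even at the same pH.

Cysteine addition to this tag is salt-dependent, possibly through screening of repulsion, and much slower than related ligations suggest. At 10 mM overnight, expect no addition without salt and only one with it. You would spend labelled protein on an unfinished metal site. Take the second route.

1. Exchange the conjugate into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl.
2. Keeping those concentrations, incubate 50 µM protein with 0.5 M cysteine and 10 mM TCEP, adjusted to pH 7.5, for 30 minutes.
3. Confirm a mass 335 Da above the untagged protein, showing that both nitriles have reacted.
4. Only then exchange into HEPES.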